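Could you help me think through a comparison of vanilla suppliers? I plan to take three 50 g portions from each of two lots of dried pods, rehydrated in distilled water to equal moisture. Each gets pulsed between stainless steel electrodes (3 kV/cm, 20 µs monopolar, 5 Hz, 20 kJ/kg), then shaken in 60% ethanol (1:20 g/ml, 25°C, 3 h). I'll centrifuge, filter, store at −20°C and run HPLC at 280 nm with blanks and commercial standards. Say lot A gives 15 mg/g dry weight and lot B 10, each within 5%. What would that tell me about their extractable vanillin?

Pulsed fields work by charging cell membranes until pores open, which lets solvent reach the cell contents more easily. A field of 3 kV/cm is far too weak to break covalent bonds, so any damage to vanillin would have to come from heat or electrode reactions. Your 20 kJ/kg warms wet pods by only about 5 to 7°C, which vanillin easily tolerates. Monopolar pulses do drive some chemistry at steel electrodes, but assuming a 1 cm gap, you pass roughly 7 coulombs per kilogram, or 0.07 mmol of electrons. The same kilogram holds tens of millimoles of vanillin, so even if all that charge went into oxidising it, you would lose under 1%.

Your result would therefore mean that lot A yields about 50% more extractable vanillin under these conditions, an extra 5 mg per gram of dry pod. That gap is well beyond your 5% scatter, and both values are plausible for cured vanilla. On a dry basis, you would need about 1.5 kg of lot B to match 1 kg of lot A.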